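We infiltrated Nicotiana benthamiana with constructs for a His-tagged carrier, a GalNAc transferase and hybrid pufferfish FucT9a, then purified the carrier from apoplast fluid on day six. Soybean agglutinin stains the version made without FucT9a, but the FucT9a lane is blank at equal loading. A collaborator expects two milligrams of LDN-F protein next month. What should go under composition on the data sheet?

For now, write only that little accessible unfucosylated LDN remains. Antennae without GalNAc also leave a blank lane, and FucT9a can make substantial fucosylated terminal GlcNAc alongside limited LDN-F.

First, blot both versions with anti-LDN-F. Weak staining should raise suspicion of side products, although even clear staining gives no proportion.

The deciding measurement is mass. Release glycans with PNGase A, label them with anthranilic acid, and collect negative-mode spectra before and after digestion with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. Only fucosylated antennae should remain. On a core carrying xylose and fucose, look for single LDN-F at m/z 1860 and fucosylated GlcNAc at 1657. Divide each intensity by the total glycan intensity after digestion. Confirm that the version without FucT9a digests completely and that the blot agrees.

List both shares as semiquantitative, and tell your collaborator that fucosylated GlcNAc could contribute to binding by fucose-recognizing receptors. If they need mostly LDN-F, remake the protein with Schistosoma mansoni FucTD or FucTE. That advice rests on one carrier, so measure the new batch too.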